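How can something necessary appear optional? Non-replicating HIV particles, once opened with the peptide melittin, normally need the capsid stabiliser IP6 to make DNA. With little melittin they manage without it, possibly because remaining membrane holds the core together. Counting DNA can't reveal which support was at work.

Any test by omission has this weakness when something else can sustain the output.

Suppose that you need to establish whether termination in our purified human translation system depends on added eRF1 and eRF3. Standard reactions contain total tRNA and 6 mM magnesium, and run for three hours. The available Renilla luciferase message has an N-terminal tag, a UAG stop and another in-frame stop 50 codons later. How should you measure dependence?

Measuring light would be like counting DNA. The release factors correspond to IP6, and the hidden support is probably misreading of UAG, which lets ribosomes continue. You could wrongly declare the factors unnecessary. More melittin can expose the need for IP6, but there is no equivalent established adjustment here, so use product size.

Omission can spare nearly all the luciferase activity while lengthening the protein. Experience elsewhere is mixed, so check both properties.

1. Run complete and release-factor-free reactions, plus one without eEF2.
2. Assay part of each for light.
3. Blot the remainder for the tag, resolving an extension of about 5.5 kDa and looking above it too.
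4. Include RNase A-treated aliquots. A vanishing shift indicates peptidyl-tRNA, whereas a persistent one suggests readthrough.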